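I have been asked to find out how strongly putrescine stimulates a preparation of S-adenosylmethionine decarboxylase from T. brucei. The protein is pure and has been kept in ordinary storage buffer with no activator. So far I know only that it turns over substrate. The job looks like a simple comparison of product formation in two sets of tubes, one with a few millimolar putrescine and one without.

Plenty of activator does not guarantee prompt activation. This enzyme apparently responds slowly, so assaying it immediately could make the effect look too small. I will set up both sets without substrate, one with 4 mM putrescine, and leave them about two hours at 37°C, which is said to preserve basal activity. Substrate goes in last, and I then divide the stimulated rate by the basal rate after subtracting blanks. That duration is only a working figure, so I will vary it to check that stimulation levels off and basal activity holds.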